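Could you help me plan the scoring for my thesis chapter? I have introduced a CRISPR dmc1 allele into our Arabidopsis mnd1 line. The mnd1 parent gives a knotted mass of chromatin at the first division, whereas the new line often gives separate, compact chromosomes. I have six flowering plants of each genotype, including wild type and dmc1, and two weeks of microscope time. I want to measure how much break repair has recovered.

Most people would begin by counting first-division cells with ten clean univalents. That can greatly overstate recovery, because damaged chromatids may look whole until their sisters pull away. Cohesion probably conceals the breaks, although this is unproven, so measure the difference between divisions in your own slides.

1. Spend most of your microscope time on anaphase II and early telophase II. Collect at least 50 or so such cells per genotype across your plants. Do not pool them with metaphase II, when sisters are still linked.
2. Note bridges and the number of fragments in every cell, so that partial improvement remains visible even if all cells are damaged.
3. Calculate fragmented cells over total cells by plant and stage, listing metaphase I and anaphase I separately. A later increase exceeding that in dmc1 points to concealed damage.
4. Count seeds per silique. Complete rescue should bring the double close to dmc1.

Claim restored repair only if late fragmentation is near that of dmc1 and you can show that breaks form. Widespread late fragments mean repair is still faulty.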